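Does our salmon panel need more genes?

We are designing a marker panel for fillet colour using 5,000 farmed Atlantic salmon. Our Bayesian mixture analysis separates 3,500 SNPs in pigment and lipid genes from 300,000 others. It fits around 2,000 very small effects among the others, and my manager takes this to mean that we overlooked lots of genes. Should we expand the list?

That count alone cannot tell you. Models such as BayesRC can scatter small effects onto linked markers outside a complete list, and the amount varies widely. Simulate colour scores from your own fish's genotypes, matching heritability, with all causal SNPs on the list. Refit several replicates, then move progressively more causes off the list. Note every version that gives counts like yours by class and effect size. If the complete-list version does, the question stays open. If only versions with outside causes do, you have grounds to expand.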